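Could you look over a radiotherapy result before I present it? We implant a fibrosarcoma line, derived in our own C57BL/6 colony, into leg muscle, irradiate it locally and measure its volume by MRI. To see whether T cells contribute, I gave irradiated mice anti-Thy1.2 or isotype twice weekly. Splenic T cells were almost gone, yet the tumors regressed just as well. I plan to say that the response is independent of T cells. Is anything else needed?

Your tumor is mesenchymal, and Thy1 is found on many fibroblasts as well as on T cells. A line from C57BL/6 mice also carries the Thy1.2 allele. Your antibody may therefore be attacking the sarcoma while removing the T cells that restrain it, and the two effects could cancel on MRI. Neither the spleen counts nor the isotype group rules that out.

1. Find out whether the tumor binds the antibody, since everything else depends on this. Stain your implantation stock with the injected clone, using Fc block, a live/dead dye, an isotype and normal splenocytes. Repeat on dissociated tumors from untreated mice, taking care to distinguish sarcoma cells from host lymphocytes and fibroblasts.

2. Give antibody or isotype to unirradiated tumor-bearing mice. Slower growth shows an effect that needs no radiation. If it also occurs in hosts without T cells, direct action is more likely than removal of regulatory T cells.

3. If the sarcoma is positive, stop exposing that line to anti-Thy1.2. Knock out Thy1, then verify that the edited line grows, responds to radiation and has lost any direct response to the antibody. Alternatively, irradiate the original tumor in normal and genetically T cell-deficient hosts, remembering that the latter lack T cell priming from the outset. Either route needs validation in your model. Moving the injections earlier is unreliable because antibody lingers.

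4. With a negative line, run radiation and sham groups under both antibody and isotype. For each antibody condition, subtract mean log volume after radiation from mean log volume after sham treatment. The isotype difference minus the depleted difference estimates the contribution of Thy1-bearing host cells. Depleted sham mice must have readily measurable tumors, and this arithmetic cannot rescue data from a directly susceptible line.

For your presentation, say that the role of T cells is still undetermined.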